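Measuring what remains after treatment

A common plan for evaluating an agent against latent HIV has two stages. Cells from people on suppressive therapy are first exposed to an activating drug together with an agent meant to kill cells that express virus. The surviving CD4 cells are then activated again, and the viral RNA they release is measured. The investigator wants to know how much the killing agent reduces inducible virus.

The activating drug can change the final measurement on its own. When the PKC agonist indolactam is used at both stages, pretreatment lowers the second response in roughly half of donors, possibly by depleting or desensitizing responsive cells. A comparison with untreated cells assigns this loss to the killing agent. A matched control prevents that mistake, but does not disclose that the baseline has fallen. With a different drug or schedule, treat such a loss as a possibility to be tested by the same procedure.

1. Split each donor's blood mononuclear cells into replicate cultures, and maintain antiretrovirals throughout.
2. Pretreat with vehicle, activator alone, activator plus control agent, or activator plus active agent. Workable concentrations are 1 μM for indolactam and 400 pM total for either the control or the active bispecifics.
3. On day seven, purify CD4 cells. Stimulate all arms, including vehicle, with the same activator at the same dose, and measure supernatant HIV RNA three days afterward.
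4. Compare activator alone with vehicle for every donor in every experiment.
5. Apply the expected reduction to the control-agent signal, and judge whether the change would be detectable given the assay's lower limit and the variation among replicates.
6. Report active versus control for all donors, grouped by the outcome of step 4.

The fifth step governs the interpretation. A control near the assay floor, or one with widely scattered replicates, can yield a null whether or not the agent works. Raising cell input or replication is a sensible attempt at a rescue. An ample, consistent control supports the comparison even if it lies well below vehicle, although a change in RNA is not a count of killed cells.

Record a null as inconclusive when the control fails this check. When it passes, accept the result as the agent's added effect on inducible RNA under the regimen used.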